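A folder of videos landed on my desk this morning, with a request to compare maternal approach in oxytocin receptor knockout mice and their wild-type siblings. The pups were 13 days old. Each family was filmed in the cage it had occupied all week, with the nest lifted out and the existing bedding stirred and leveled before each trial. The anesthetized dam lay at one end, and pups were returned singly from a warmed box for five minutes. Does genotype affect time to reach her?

Before trusting latencies at this age, I need to know what the pups were standing on. When the floor is all clean bedding, most may freeze regardless of their mother's scent, and long latencies then say little about attachment. A washed test cage would have called for roughly 30 cc of soiled home bedding per 100 cc of clean.

These pups, though, were on their own week-old bedding. The entire floor already smelled familiar, and it had been leveled with the nest removed. I have no reason to request new trials with added bedding, so I will analyze the recordings in the ordinary way.

I will hide the genotypes and mark zones along the dam's belly and back. For each pup, I will extract whether and when it entered either, its combined time in them, and its mean distance from the closer one. I will also score immobility, as I always do. Any pup that has not arrived by 300 seconds will be censored there, and I will compare genotypes with a time-to-event model that accounts for litter.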